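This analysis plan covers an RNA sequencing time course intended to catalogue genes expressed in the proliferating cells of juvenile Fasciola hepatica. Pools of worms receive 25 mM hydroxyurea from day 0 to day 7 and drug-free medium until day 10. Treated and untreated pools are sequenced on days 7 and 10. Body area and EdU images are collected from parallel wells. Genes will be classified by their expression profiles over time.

We will not select for V-shaped profiles, because this exposure can leave proliferation suppressed on day 10 despite renewed body growth. Neoblast transcripts are predicted to remain depleted.

For each day, we will calculate treated-to-untreated ratios for every gene and for EdU counts. Genes qualify if they fall with nanos and argonaute and remain low while those markers and EdU do. Genes rebounding alone will be flagged as probable growth or stress responses. Since evidence on recovery is sparse, we will check our images, requiring rebound only if labelling returns.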